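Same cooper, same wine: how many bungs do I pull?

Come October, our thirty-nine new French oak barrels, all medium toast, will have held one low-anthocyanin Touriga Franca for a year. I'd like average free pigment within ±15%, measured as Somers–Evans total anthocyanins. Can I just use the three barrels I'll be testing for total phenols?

Measure the anthocyanins' own spread before choosing a number. Sample six barrels twice each in September, running both Somers–Evans and liquid chromatography (HPLC).

In wine like yours, the Somers–Evans coefficient of variation (CV) between barrels is 30–50%, ten times or so that of phenols, so ±15% can require dozens. HPLC can manage 3–10% in other aged reds, which makes it promising but unproven for yours.

If duplicate draws agree, pick the less variable assay. Solve n = (t × CV/15)², where t is Student's 95% value with n − 1 degrees of freedom, and pull that many bungs.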